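Because biological functions share their supply lines, an intervention aimed at one often takes out a second.

Immunologists deplete the protein Sec22b to test whether deliveries from the endoplasmic reticulum help cells display antigens. A separate class of compartments that assists display can nearly vanish too, possibly through misrouting, while routine markers look normal. The evidence is thin, but the warning is general: unmeasured losses get attributed to the intended one.

Exercise.

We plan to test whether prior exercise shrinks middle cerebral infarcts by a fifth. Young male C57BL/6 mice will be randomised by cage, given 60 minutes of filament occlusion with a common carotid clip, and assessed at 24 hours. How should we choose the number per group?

Solution. First establish what the volumes will contain. Like the depletion, the clip can remove a second supply: about half of these mice rely on the carotid for posterior cerebral flow. Doppler over middle cerebral territory, like the routine markers, misses this. Inflated, scattered volumes would demand extra animals, and an uneven split could mimic benefit.

Settle the surgery before the sample size. Clipping can add posterior infarcts that roughly double a lesion, so keep the common carotid open, temporarily tie the pterygopalatine to limit collaterals, and use a 1.5 mm coating. Other labs' outcomes are mixed, so check the hippocampus and thalamus in a pilot. Then calculate group size from that pilot's standard deviation of edema-corrected infarct percentage, allowing for similarity among cage mates, since cages are what you randomise.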